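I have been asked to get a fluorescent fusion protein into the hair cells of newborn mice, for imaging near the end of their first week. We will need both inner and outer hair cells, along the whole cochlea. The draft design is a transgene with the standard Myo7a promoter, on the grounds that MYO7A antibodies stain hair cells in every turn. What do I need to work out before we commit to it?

The argument for this promoter rests on an antibody, and that catches my eye. Staining tells me where the protein is, which need not be where a cloned promoter works. In six-day-old Myo7a::Actin-GFP mice, inner hair cells express clearly, while outer hair cells go from weak at the apex to essentially blank at the base. If our construct follows suit, I lose much of the experiment.

So I will take a few cochleae at our imaging age, counterstain for the hair cell marker MYO6 and keep the microscope settings fixed. I want six fractions: positive inner cells and positive outer cells, each out of their MYO6 total, in apical, middle and basal turns.

Dimness in both types would send me back to the construct and detection. Bright inner cells beside dim outer ones would send me to another driver. I would first try the ubiquitous CAG promoter with a loxP-flanked stop cassette, activated by Atoh1-Cre, though it has yet to prove better. It would get identical scoring, plus checks of onset, other cell types and hearing. I will commit to whichever driver covers all six groups.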